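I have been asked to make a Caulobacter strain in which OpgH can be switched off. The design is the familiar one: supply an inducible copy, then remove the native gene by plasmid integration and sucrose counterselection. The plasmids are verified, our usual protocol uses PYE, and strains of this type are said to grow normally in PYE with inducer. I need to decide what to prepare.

A medium that supports a finished strain does not necessarily let me construct it. OpgH depletion strains can fail to emerge in PYE despite induction, possibly because its low osmolarity stresses the envelope during transformation or selection. That explanation is unproven, and the vulnerable stage is unknown.

I will therefore prepare M2G minimal medium with inducer for recovery, integrant selection, outgrowth, counterselection and patching. Picking extra colonies from PYE would hardly help if the yield there is near zero. Once the deletion is confirmed, I can use PYE with inducer for routine growth.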